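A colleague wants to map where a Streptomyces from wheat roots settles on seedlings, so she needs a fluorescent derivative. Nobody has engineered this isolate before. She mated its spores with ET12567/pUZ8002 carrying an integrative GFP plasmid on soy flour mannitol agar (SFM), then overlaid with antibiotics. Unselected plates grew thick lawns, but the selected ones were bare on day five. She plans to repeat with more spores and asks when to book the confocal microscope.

Hold the booking until she has a confirmed tagged strain, and change the agar first. SFM can grow an isolate well yet yield no exconjugants, so extra spores may achieve nothing. She should mate in parallel on SFM and casein starch agar (per liter: 10 g starch, 1 g casein, 0.5 g K₂HPO₄, 15 g agar, pH 7), both with 10 mM MgCl₂. Evidence across isolates is thin, so her plates must decide. She should also try the methylating donor S17-1, sometimes over tenfold more productive, wait at least ten days, and restreak shiny, nonsporulating colonies under selection without added magnesium or calcium. They may be exconjugants.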